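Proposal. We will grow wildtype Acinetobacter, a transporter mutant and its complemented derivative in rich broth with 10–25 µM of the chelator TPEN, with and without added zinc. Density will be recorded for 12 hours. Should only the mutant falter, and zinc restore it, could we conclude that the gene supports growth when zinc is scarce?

Review. Deprivation experiments invite the objection that something else is missing. Stress attributed to maternal separation in mouse pups, for example, possibly comes from an incomplete gel diet. In stripped medium, calprotectin can starve both strains of manganese and obscure a zinc defect. That finding varies among laboratories, and such assays should be checked with 25 µM manganese and no added zinc.

The objection needs a second shortage that restrains wildtype as well. Here the broth is rich, and TPEN binds zinc far more tightly than manganese. This is a standard test of zinc limitation, with rescue implicating the metal and complementation the gene. The conclusion would be justified, and I recommend proceeding as written.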